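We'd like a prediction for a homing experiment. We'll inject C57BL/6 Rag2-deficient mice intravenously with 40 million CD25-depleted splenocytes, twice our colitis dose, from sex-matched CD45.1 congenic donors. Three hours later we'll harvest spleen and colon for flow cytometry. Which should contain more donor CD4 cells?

Rejection might be the first worry, but these hosts have no T or B cells and your donors are matched.

Doubling a mixed graft raises another, since sheer numbers can change what the population eventually becomes. Unlike purified CD4 cells, your mixture can stop causing colitis at 40 million. It then holds enough conventional CD4 cells, alongside B cells and remaining CD25−Foxp3+ cells, to build regulation anew.

Your mice might well be protected if you kept them. However, conversion and expansion take days, and you are asking where cells lodge within three hours. Later protection cannot alter that.

Expect far more in the spleen, because most donor CD4 cells are naive and enter lymphoid organs much more readily than gut tissue. Go ahead with 40 million.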